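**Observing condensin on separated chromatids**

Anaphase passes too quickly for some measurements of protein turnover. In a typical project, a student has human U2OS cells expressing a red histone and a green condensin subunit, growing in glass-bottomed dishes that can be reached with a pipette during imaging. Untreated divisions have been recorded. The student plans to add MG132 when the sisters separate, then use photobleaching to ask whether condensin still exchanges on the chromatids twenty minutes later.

The plan depends on how quickly the drug acts in the chosen cells. Enough securin must be destroyed to let sisters part, yet inhibition must begin before the remaining cyclin B is lost. Where the response is slow, as in Drosophila S2 cells, addition at onset fails, and one must dose many metaphases and keep those entering anaphase about 30–60 minutes later.

These cells are U2OS, in which 20 µM MG132 works when given at onset or 1–2 minutes earlier. The student should proceed as planned.

1. Prepare the drug in warm medium beforehand, so that a single addition will give 20 µM in the dish.
2. Choose a metaphase cell in drug-free medium and image it often enough to see separation immediately, for example every 20 seconds.
3. Add the drug as the sisters first part, mix gently, and record both times. A delay of 1–2 minutes is enough to miss the arrest.
4. Leave the drug in and continue filming. Start each new attempt with a fresh dish.
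5. Verify that the chromatids remain separated and condensed, and that nuclei have not reformed, well beyond the time at which untreated cells exit.
6. Bleach a chromatid region at the planned time and record its recovery. Keep filming afterwards so that the cell can be classified from the complete movie.
7. In a separate dish, add the Cdk1 inhibitor RO-3306 to 10 µM after 30–60 minutes of arrest. Exit should follow almost at once.

Held cells often return to a metaphase-like arrangement, and each chromatid mass may organise its own spindle. Note whether this happened before bleaching, and restrict any midzone measurements to earlier frames. Finally, describe the exchange as belonging to an anaphase-like state with persistent Cdk1 activity, and compare it with untreated anaphases as far as their shorter duration allows.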